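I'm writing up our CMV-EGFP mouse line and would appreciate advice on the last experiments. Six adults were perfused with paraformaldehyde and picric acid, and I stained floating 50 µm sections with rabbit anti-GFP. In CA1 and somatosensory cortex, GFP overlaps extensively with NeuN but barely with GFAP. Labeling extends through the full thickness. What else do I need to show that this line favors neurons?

You still need to show that your stain can find GFP in astrocytes. Fixation probably hides enough epitopes to lose these dimmer cells while sparing the neuronal picture, and good penetration does not exclude that.

1. Split neighboring sections from every mouse into two batches, adding transgene-negative sections to each.
2. Hold one batch at 80°C for 15 minutes in 50 mM glycine and 0.1 M Tris, pH 8.0, then cool and rinse. This is the decisive step, so don't substitute detergent or room-temperature glycine.
3. Block both batches in phosphate buffer with 10% horse serum and 0.4% Triton X-100, then apply primaries, allowing 12 hours at 4°C for each step. Follow with secondaries overnight. Include S100β, because GFAP misses many cortical astrocytes.
4. Keep imaging settings constant, threshold against each batch's negatives, and compare the GFP-positive share of each marker population by region.

If astrocytes emerge after heating, with clean negatives and preserved markers, base the paper on heated tissue. The expected gain is not well established. Finding none would strengthen your neuronal interpretation.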